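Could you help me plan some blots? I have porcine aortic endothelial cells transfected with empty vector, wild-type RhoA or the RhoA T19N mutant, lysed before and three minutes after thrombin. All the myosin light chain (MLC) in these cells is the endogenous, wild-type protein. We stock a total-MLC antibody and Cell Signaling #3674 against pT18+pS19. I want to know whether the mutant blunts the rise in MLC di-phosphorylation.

Most people would start with ordinary SDS-PAGE and read the #3674 band as di-phosphorylated MLC, and that is the right choice here.

That reading fails when MLC itself carries the S19A substitution. The antibody then detects protein phosphorylated only at T18, so a blot of MLC constructs shows wild type and S19A, though not T18A or T18A/S19A. Your mutation is in RhoA, and your MLC is native. In such lysates from these cells, the antibody recognizes just the di-phosphorylated form.

1. Load equal amounts of protein, keeping all six conditions on the same gel.
2. Probe one membrane with #3674 and a duplicate for total MLC, using exposures within the linear range.
3. Divide each phospho signal by its total-MLC signal.
4. Compare the thrombin-induced rise in T19N cells with that in the vector and wild-type RhoA cells, across independent transfections.

Confirm that the RhoA constructs are expressed at similar levels. Your harvest time is near the expected peak, and you can report the ratios as relative di-phosphorylation.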